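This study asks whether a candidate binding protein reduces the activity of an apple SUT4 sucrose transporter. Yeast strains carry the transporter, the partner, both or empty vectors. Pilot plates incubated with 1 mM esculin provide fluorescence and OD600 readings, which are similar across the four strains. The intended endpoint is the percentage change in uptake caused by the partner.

Remeasure at 8 mM esculin and pH 5 before estimating any partner effect. At 1 mM, functional low-affinity SUT4 can read at vector background, leaving no signal to inhibit. Because these potato-derived conditions have limited, mixed support, check 1, 2, 4 and 8 mM against matched vector cells. Proceed only when SUT4 alone reproducibly exceeds background and 20 mM sucrose reduces uptake more than glucose or sorbitol does. Then compare background-subtracted fluorescence per OD600 with and without the partner. Otherwise, leave the effect unestimated and test radiolabelled sucrose.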